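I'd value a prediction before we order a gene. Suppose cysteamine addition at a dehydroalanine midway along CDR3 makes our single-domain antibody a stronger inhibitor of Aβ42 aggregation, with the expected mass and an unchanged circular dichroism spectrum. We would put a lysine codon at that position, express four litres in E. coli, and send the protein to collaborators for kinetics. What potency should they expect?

Your forecast rests on two preparations being equivalent because they look alike on paper, although they are made differently. Synthesis can leave differences in geometry that routine quality checks never register, and binding is sensitive to geometry.

In your case, forming dehydroalanine erases a stereocenter, and the thiol adds to give both epimers. Bacteria will supply only L. The activity may reside in the D epimer or in a subtly altered loop. Both ideas are unproven, and your mass and spectrum exclude neither. Quoting the adduct's potency thus risks overselling the shipment.

Plan on losing the gain. Lysine can fall short of a cysteamine adduct even after going through the same reactions. The evidence is too narrow to give odds, and I wouldn't promise even parental activity.

Before growing four litres, make a little and titrate it, with and without chemical treatment, beside parent and adduct. Fit unseeded curves for the combined rate constants of primary and secondary nucleation with elongation, then isolate elongation with about 30% preformed seeds. Unless dose response and mechanism both match, send your collaborators the adduct.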